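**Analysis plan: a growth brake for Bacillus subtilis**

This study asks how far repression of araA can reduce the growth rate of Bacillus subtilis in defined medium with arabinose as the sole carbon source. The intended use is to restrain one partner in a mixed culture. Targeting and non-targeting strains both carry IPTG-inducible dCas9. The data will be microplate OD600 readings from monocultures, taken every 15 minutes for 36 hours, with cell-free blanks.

**Primary condition.** IPTG will be added at the onset of exponential growth on arabinose, identified by a linear rise in ln(blank-corrected OD). Dosing at inoculation alone could understate the brake, because for a required catabolic gene it can leave the minimum rate close to twice as high.

**Eligibility.** A well qualifies only if log2(uninduced plateau OD / OD at dosing) is greater than three. Later dosing leaves too few divisions to deplete the isomerase already present.

**Comparator.** Parallel wells will receive an equal dose at inoculation. Support for postponing induction is sparse and comes from another species, so its benefit here will be tested directly.

**Outcome.** Growth rate will be the slope of ln(OD) over rolling one-hour windows. The post-induction minimum will be reported against the pre-induction rate, where available, and against induced non-targeting wells of similar density. Densities at which those controls are also slowing will be excluded.

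**Decision.** The schedule with the lower minimum will be adopted, provided glucose restores growth. Lag will be reported separately, since it may favour the other schedule.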